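Can a perfectly repeatable comparison pick the wrong winner? Two DNA constructs can give equal protein yields when injected into the cytoplasm of medaka fish eggs, yet differ severalfold when injected into the yolk, possibly because one is especially active around it.

Similarly, some eggplant lines produce only shapeless tissue when their anthers are cultured on the standard medium, but form embryos on a dilute alternative, for unknown reasons. Repeating either customary test would merely confirm how well the candidates suit the custom.

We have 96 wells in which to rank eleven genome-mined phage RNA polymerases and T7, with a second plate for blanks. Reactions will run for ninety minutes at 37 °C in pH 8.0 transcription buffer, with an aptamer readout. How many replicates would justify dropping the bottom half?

No number would, while diverse enzymes meet only one borrowed condition, because averaging removes scatter and leaves a mismatch intact. Like the injection site or the medium, this buffer could consistently push a productive candidate into the discarded half.

Some mined polymerases have a narrow peak around pH 6.5 and show only about a sixth to a half of their output in T7 buffer. Even pH 7.0 can conceal most of the improvement. Give each enzyme four wells in 40 mM MES at pH 6.5 and four in HEPES at 7.5. Read all after dilution into neutral dye buffer, and rank by each enzyme's better mean. Titrate weak but active candidates in half-unit steps from pH 6 to 9 before dropping them.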